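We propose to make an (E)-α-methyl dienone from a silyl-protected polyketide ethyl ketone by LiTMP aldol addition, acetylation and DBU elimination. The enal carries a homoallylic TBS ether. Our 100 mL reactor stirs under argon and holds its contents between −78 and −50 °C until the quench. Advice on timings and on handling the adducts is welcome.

Overelimination to a triene would be a concern with a homoallylic benzoate, but your TBS ether avoids it.

Carrying isomeric intermediates forward together is risky when early conditions shift the mixture and its members react differently. That is probably why enolization above −30 °C erodes E selectivity in this sequence. Your reactor, however, stays within the range that gives excellent selectivity, so the ordinary pooled procedure applies.

Stir with 2 equivalents of LiTMP for 30 minutes at −78 °C and 20 minutes at −50 °C. Recool, add 1.5 equivalents of enal, and quench after 2 hours. Pool the adducts, acetylate, and eliminate overnight with 35 equivalents of DBU. There is no need to separate the diastereomers.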